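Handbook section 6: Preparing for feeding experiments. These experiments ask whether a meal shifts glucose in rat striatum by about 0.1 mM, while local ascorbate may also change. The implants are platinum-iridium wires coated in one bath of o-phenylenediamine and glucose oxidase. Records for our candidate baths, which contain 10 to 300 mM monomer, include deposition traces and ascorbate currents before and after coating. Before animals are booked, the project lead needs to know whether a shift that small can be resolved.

The usual approach is to accept any well-sealed wire and assume that an enzyme-rich bath supplied enough enzyme. However, a higher enzyme-to-monomer ratio does not predict better loading. Dilute monomer can reduce glucose sensitivity by tens of times while leaving the barrier intact, so an ascorbate change could pass for a meal response.

1. Make the reference bath with 300 mM monomer and 1 mg/mL enzyme. This step matters most, because active loading can depend strongly on monomer, while extra enzyme adds little.
2. Record bare ascorbate currents, then coat several wires per recipe at +0.7 V versus saturated calomel for 15 minutes. Include a distilled water bath without electrolyte, which seals more slowly but may reduce interference.
3. Dilute only in steps, alongside reference wires. Results vary among laboratories and no safe minimum is known, so confirm the trend here.
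4. Calibrate glucose toward saturation and fit current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is roughly Jmax/KM. Low Jmax suggests little active enzyme, and high KM suggests hindered access.
5. Divide each wire's glucose slope by its hydrogen peroxide slope to separate enzyme faults from detection faults. Expect about 2% from a good sensor.
6. Divide coated by bare current at 1 mM ascorbate, expecting 0.1–0.3%. Repeat at lower concentrations, because the response is nonlinear and rankings can reverse.
7. Select the recipe with the lowest ascorbate-to-glucose current ratio at striatal concentrations. Neither blocking alone nor the decay of deposition current can make this choice.
8. Use the fitted curve to calculate the current change for a 0.1 mM shift from baseline glucose. Book animals only if it clearly exceeds both noise and the effect of plausible ascorbate changes. Check drift over the planned recording period too, since long-term stability is not established.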